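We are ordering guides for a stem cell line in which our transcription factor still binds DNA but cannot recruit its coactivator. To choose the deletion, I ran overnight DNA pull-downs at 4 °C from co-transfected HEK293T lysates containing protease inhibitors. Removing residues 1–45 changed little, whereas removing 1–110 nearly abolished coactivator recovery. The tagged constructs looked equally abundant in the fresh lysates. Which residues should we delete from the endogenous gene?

The usual reading would point to residues 46–110, but it assumes that every construct lasted the night. A truncation can be selectively degraded in cold lysate, and ordinary cocktails do little against the proteasome. Your fresh inputs would miss this, so you could spend months deleting a dispensable region.

Before ordering, repeat the mapping with your cocktail plus fresh MG-132 at 20 µg/mL in every lysate and binding buffer. This precaution has only narrow support, from truncated Oct4, so include a parallel DMSO set. Blot complete reactions, beads included, at both ends of the incubation. Final signal divided by initial signal should approach one for each construct and the coactivator. Otherwise, shorten binding or adjust the inhibitors, since no calculation recovers a vanished bait.

Use a DNA element whose arrangement supports coactivator recruitment. Because constructs can shift coactivator levels, calculate bound over input for each lysate, subtract the coactivator-only control ratio, and compare at similar bait recovery. Pursue residues 46–110 only if the larger deletion survives, binds DNA and still recruits poorly.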